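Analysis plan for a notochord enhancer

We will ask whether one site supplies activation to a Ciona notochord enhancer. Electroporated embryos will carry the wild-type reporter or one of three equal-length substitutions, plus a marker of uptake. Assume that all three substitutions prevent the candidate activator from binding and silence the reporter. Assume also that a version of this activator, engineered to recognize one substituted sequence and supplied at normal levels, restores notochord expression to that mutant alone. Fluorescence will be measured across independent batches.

The primary comparison will be each substitution against the wild type, with lost expression read as lost activation. For every embryo, we will subtract background and divide notochord reporter fluorescence by the uptake marker. We will average within each batch, express each mutant relative to that batch's wild type, and report confidence intervals with batches as the replicates. Scoring will be blind to construct, and embryos receiving the engineered protein will be analyzed in the same way.

Substitutions can mislead when silence is the only evidence, because an enhancer can be shut off by changes to a region that it works without. Such cases call for a regional deletion, followed by inversions and neighboring mutations if the results conflict. Here, however, the mutant regains activity when the activator is brought back to that position, with the altered bases and their neighbors still in place. The other two mutants stay silent, which ties the rescue to binding at the site.

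We will therefore use the planned constructs and, under these assumptions, conclude that the site provides activating input to this reporter.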